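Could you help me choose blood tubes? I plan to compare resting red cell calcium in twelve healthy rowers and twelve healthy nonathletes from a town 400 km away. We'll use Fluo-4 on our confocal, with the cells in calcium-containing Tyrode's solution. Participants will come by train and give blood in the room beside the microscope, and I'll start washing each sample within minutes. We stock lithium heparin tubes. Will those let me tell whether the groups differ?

Yes, your heparin tubes suit this job.

Tube choice becomes a concern when blood has to wait. Healthy blood left at room temperature in heparin or EDTA develops a higher resting Fluo-4 signal within three days, so shipped samples should by default travel at 4°C in citrate-phosphate-dextrose-adenine and be read within 72 hours. Labs differ in what they find, and anyone shipping should check against the same donors' fresh blood in one session.

Your participants make the journey themselves, though, and their blood reaches the bench in minutes. Fresh signals are similar across anticoagulants, so you can follow the ordinary routine.

1. Book rowers and nonathletes on each imaging day, so that group isn't confounded with session. Space the appointments to match your microscope time.
2. Fill each heparin tube to its mark, invert it gently, and give it a code that hides the group.
3. Spin the blood straight away, remove the plasma and buffy coat, and wash the red cells in Tyrode's solution.
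4. Load Fluo-4 in the dark, keeping the dye concentration, cell density, time and temperature constant.
5. Wash off excess dye and allow every sample the same interval for settling and de-esterification.
6. Image with fixed laser power, gain and pinhole. Choose fields in transmitted light so that brightness doesn't guide your selection, and include unloaded cells to measure autofluorescence.
7. Subtract background and take the median across intact cells for each participant.
8. Estimate the group difference and its confidence interval from those medians, allowing for imaging day. Your sample size is twelve per group, however many cells you image.

Report the outcome as relative Fluo-4 fluorescence, since this procedure doesn't give absolute calcium concentrations. Go ahead with the lithium heparin you already have.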